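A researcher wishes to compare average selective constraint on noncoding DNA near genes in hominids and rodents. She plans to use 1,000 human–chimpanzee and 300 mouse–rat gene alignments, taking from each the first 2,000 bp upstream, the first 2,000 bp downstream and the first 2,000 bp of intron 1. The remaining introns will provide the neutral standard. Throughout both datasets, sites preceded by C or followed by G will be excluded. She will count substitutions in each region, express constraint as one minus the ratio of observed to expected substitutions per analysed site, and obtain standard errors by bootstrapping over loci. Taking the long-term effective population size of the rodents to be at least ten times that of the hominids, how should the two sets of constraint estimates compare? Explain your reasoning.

The rodent estimates should be higher in all three regions, with hominid substitution rates lying closer to the neutral intron standard.

Selection reliably prevents a harmful mutation from fixing only when its cost is well above roughly 1/Ne, where Ne is the effective population size. With a tenfold difference in Ne, there is a broad band of mildly harmful mutations that rodents purge but that drift to fixation almost freely in hominids. Many regulatory changes plausibly fall in this band. Strongly harmful mutations are removed in both lineages, so the size of the gap depends on the distribution of fitness effects and need not be tenfold.

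Excluding CpG-prone sites does discard some functional positions, but it could only manufacture the gap if hominid constraint were concentrated at those sites while rodent constraint was not. The same rule applies to both lineages and to their reference introns, and mammalian regulatory sequences are broadly similar in composition. The filter simply removes the distortion from CpG hypermutability, leaving the expectation of greater constraint in rodents intact.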